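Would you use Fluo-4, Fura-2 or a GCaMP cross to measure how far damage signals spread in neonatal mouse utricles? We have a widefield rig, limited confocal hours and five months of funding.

I'd use Fura-2 on the widefield, provided it has 340/380 nm excitation and UV-transmitting optics. Ratios help with uneven loading and tissue movement after damage, and one pair per second should capture the extent of spread.

Start with 10 µM Fura-2 AM and 0.04% Pluronic for 45 minutes at 37°C, with otoconia removed, then wash for 20 minutes. Measure the farthest radius exceeding baseline by three standard deviations. Hair cells and supporting cells can load differently, so spend your confocal hours confirming which layer responds.

Without UV, use Fluo-4 at 5 to 10 µM. GCaMP is better for cell specificity, but only choose it if both lines are already in your colony and one cross gives usable pups. Importing and breeding could swallow most of your five months.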